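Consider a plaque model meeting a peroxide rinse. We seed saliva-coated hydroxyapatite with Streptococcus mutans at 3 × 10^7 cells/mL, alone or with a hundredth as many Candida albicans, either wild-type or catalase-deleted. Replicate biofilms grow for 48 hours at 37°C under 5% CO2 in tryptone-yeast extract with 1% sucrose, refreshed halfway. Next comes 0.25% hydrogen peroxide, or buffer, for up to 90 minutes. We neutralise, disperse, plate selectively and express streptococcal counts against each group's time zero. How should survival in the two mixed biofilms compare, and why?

A streptococcus in this model spends two days turning sucrose into acid and glucan, becoming embedded beside yeast cells and hyphae. It then meets roughly 74 mM peroxide. Having no catalase, it relies on peroxidases and iron sequestration, which this dose overwhelms. Peroxide enters quickly, and damage to enzymes and DNA accumulates according to the local concentration until neutralisation ends the exposure.

Its fungal neighbour must still be useful at that point. The fungus began as a small minority and has spent hours in acidic, spent medium. However, Candida tolerates acid well, has had 48 hours to grow, and has much more volume per cell than the bacterium. Its catalase sits in buffered intracellular compartments that peroxide readily reaches. Existing enzyme works immediately, needs no reductant and can keep working even in cells that are losing viability. Wild-type cells should therefore lower the peroxide concentration around nearby bacteria.

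The mutant could also build a thinner or differently organised biofilm, providing less physical shelter. Normalising to time zero corrects for starting numbers, though not for architecture. Yet catalase is largely dispensable for unstressed growth, S. mutans generates little peroxide, and bacterial glucan supplies much of the matrix in both groups. Moreover, peroxide crosses a few hundred micrometres of unreactive biofilm in roughly a minute or a few minutes. A structural difference would have to be drastic to govern a 90-minute exposure, whereas continuous enzymatic removal can keep the interior protected.

Streptococcal survival should therefore be clearly higher with wild-type Candida than with the catalase-deleted strain, with the gap widening as killing proceeds. Survival with the mutant should fall towards that of S. mutans alone, while buffer controls stay near their starting counts. The main reason is peroxide breakdown by fungal catalase, although the size of the advantage must be measured.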